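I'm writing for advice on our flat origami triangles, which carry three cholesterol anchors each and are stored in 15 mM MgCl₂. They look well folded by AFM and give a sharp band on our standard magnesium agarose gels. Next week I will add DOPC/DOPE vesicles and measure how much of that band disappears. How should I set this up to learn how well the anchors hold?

Most people would keep the magnesium and perhaps add NaCl against nonspecific sticking. However, magnesium links DNA to lipid headgroups, and sodium disperses in the wells, so false binding can return. Instead, filter-exchange the triangles into 50 mM HEPES, 500 mM NaCl, pH 7.6, and make the vesicles in it. Cast and run the gel in magnesium-free 0.5× TAE, cooled in ice water. This has not worked uniformly across labs, so image the triangles again and confirm that anchor-free ones remain unshifted at your highest lipid concentration.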